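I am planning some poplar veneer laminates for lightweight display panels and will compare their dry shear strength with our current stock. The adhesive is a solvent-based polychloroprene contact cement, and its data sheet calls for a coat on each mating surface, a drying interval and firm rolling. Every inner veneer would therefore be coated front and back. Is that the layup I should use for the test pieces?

Yes, follow the data sheet. There is a case where coating both poplar faces causes trouble, which is hot pressing with citric acid as the only binder. There, two equally treated faces delaminate severely, while a treated face bonds well to a bare one. That failure rests on a brief observation, and whether it comes from the placement or the amount of acid is unknown.

Your binder is contact cement, with no citric acid treatment involved, so neither explanation applies. The cement forms its bond when two partly dried adhesive films are pressed together. Leaving one surface bare would remove one of the films it needs.

Spread each mating face evenly at the manufacturer's rate, with the ventilation the label requires, and wait for the stated drying interval. Align the sheets carefully, because they grab on contact, and roll them firmly. Allow the specified time for strength to develop, inspect the edges, and test dry shear in the same way as for your current stock. Coat both faces of every joint.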